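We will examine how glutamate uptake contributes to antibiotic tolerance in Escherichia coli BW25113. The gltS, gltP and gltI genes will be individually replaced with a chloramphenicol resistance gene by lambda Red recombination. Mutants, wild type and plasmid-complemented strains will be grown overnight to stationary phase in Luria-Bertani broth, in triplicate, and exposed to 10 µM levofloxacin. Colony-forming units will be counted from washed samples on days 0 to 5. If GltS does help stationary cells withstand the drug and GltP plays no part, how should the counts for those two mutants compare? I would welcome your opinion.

Levofloxacin at 10 µM is about 3.6 µg/mL, far above the inhibitory concentration for this strain. Stationary cells are killed slowly, but five days should allow differences in tolerance to emerge.

One concern is that GltP and the GltIJKL system could compensate for the loss of GltS. Compensation would have to be nearly complete to hide the effect, and the premise that GltS contributes argues against that. Another is that the resistance cassette could affect survival. Chloramphenicol acetyltransferase does not inactivate levofloxacin, and both mutants carry the same marker, so it is unlikely to separate them. Complementation checks for effects on neighbouring genes.

The two mutants should therefore start with similar counts on day 0, after which the gltS mutant should lose viability faster and yield fewer colonies, most clearly on the later days. The gltP mutant should follow the wild-type curve. Restoring gltS on a plasmid should bring survival back towards wild type, whereas restoring gltP should make little difference. The size of the gap cannot be predicted from the information given, and it is best expressed as survival relative to each culture's day 0 count.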